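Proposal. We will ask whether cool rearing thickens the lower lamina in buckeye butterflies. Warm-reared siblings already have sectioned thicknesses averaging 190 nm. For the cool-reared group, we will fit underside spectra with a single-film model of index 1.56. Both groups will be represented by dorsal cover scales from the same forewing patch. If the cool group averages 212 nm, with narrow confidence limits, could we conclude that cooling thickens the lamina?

Review. Mixing scale types would be the obvious concern, but you sample the same type from the same patch.

However, the measuring method changes along with the treatment. Whenever one group is measured directly and another through a model, any bias between the methods looks like a treatment effect, and tight confidence limits offer no protection.

Your cool group gets the method that may read high. You could therefore report a 22 nm response to temperature from identical laminae, so the conclusion would not follow.

Reflectance peaks and troughs of nymphalid laminae can be 40–80 nm longer in wavelength than sections predict, making fitted thickness 20–25 nm too large by comparison. The reason has not been found, though tilt and metal coating cannot supply it. Since labs disagree about the effect, don't simply subtract 22 nm. Collect both spectra and edge-on sections from scales of several thicknesses, including some from each group. Fit a thickness offset, test it on specimens you withheld, and claim thickening only if a difference remains when both groups are measured the same way.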